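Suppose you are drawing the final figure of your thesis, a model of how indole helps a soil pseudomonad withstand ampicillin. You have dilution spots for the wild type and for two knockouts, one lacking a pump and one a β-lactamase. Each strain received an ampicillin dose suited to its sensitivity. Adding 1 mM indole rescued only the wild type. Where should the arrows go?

Most of us would run an arrow from indole through both proteins to survival. But that drawing assumes the knockouts need the same amount of indole as their parent. A mutation can slide the protective range downwards or upwards, leaving your single concentration outside it. Perhaps this happens because indole both stresses cells and induces defences, although that is unproven. The evidence for shifts is itself qualitative and largely from Pseudomonas aeruginosa, so you must look in your own organism.

Keep those matched ampicillin doses, and give every strain 0, 0.1, 0.25, 0.5 and 1 mM indole, with drug-free partners. Indole travels through air, so each concentration gets its own box. After a day, plot the log of the surviving fraction against indole, subtracting the value at zero. If you see nothing, try 0.05 mM, 2 mM where tolerated, and nearby drug doses.

Now you can draw. A peak that moves suggests the protein tunes the effective dose. A smaller peak suggests it contributes. Only a flat line, rescued by restoring the gene, earns an obligatory arrow, and only for the range you tested.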